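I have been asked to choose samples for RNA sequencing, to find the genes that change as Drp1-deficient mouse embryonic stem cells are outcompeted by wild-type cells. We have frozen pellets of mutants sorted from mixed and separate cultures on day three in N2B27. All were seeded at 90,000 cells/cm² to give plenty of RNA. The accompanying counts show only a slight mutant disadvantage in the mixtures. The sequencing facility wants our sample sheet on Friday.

Before I submit anything, I need to know that these pellets contain cells that were losing. The counts barely suggest it, and the heavy seeding could explain why.

Cells with faulty mitochondria stay alive through the integrated stress response and its effector ATF4. Wild-type neighbours seem to make them take up more L-proline, which shuts that protection down. A crowded well probably exhausts its proline, leaving ATF4 on. I could end up comparing two protected populations and concluding that competition changes very little. I should get my RNA by pooling more wells with fewer cells in each.

The density evidence is narrow and other labs' results are mixed, so I will test it in our line first.

1. I will seed 1:1 mixtures at 10,000, 20,000 and 40,000 total cells/cm², alongside the original 90,000. Each gets monocultures at the same total density.
2. I will replace a fixed volume of medium daily, with proline at about 0.2 mM. Loading the dense wells with excess is no shortcut, because another 0.5 mM causes apoptosis without any competitor.
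3. On days three and four, I will calculate expansion as cells recovered over cells seeded. Elimination is 1 − (mutant expansion mixed / mutant expansion alone).
4. I will pick the density with the greatest elimination and healthy monocultures, watching for poor growth in the sparsest wells.
5. I will check that day-three ATF4 is high in mutants alone and low in mixed mutants. Withdrawing proline from day one for 48 hours should restore ATF4 and survival, and 20 nM halofuginone should also rescue them.
6. I will measure proline in spent medium from the dense wells and see whether replenishing it brings elimination back, since depletion is still an inference.

Then I can collect day-three samples at the chosen density. I will ask the facility for a later slot.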